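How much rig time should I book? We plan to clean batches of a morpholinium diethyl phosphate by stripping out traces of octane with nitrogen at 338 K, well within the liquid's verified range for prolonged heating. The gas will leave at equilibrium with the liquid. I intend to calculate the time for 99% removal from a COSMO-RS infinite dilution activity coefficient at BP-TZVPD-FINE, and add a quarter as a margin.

Decomposition is the usual worry with long stripping runs, but your temperature is within the verified range.

Your timetable does, however, rest on one absolute number, trusted because it comes from the most refined calculation available. Refining one component of a model offers no guarantee when the largest error enters elsewhere, as it probably does in the COSMO-RS description of interactions.

For alkanes in diethyl phosphates, FINE can be about ten times too high. Stripping time is inversely proportional to the coefficient, so you could book a tenth of what you need, and an extra quarter wouldn't save you.

Base the provisional booking on BP-SVP-AM1, using AM1 geometries and BP/SVP COSMO single points throughout. Although cheapest, it tends to be closest for hydrocarbons. It runs low, so your schedule should err long, and BP-TZVP would lengthen it further. Keep FINE for stripping alcohols, ketones or ethers.

This pattern hasn't held in every lab, so check before fixing the schedule. Follow the octane decline in one small batch, compare the coefficient it implies with all three levels, and book the remaining batches from the measured value.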